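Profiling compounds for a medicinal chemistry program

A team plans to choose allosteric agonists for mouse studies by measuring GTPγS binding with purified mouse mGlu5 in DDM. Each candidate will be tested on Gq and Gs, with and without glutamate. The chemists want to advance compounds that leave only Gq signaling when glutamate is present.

The selection rule rewards a missing signal from a detergent-solubilized receptor. Such signals can return in lipid. Truncated human mGlu5 in LMNG/CHS responds to VU0424465 through both G proteins, but only through Gq once glutamate is included. It would pass this screen, although the same mixture activates Gs in bicelles. A healthy Gq control gives no warning.

The effect is unproven for mouse receptor, DDM and new compounds, but none can be assumed exempt. Retest every apparent hit in lipid, taking 12% DMPC:CHAPSO bicelles at 2.8:1 as the starting formulation. Draw the detergent and bicelle samples from the same stock, and measure both G proteins with vehicle, candidate, glutamate and the mixture. Run bicelles without receptor for background, and confirm that Gq still responds after the transfer.

A candidate whose Gs response returns is not exclusive, though a lower Gs:Gq ratio with glutamate than without it in bicelles would suggest a useful preference. Record initial hits as "no Gs response in DDM," and use the lipid results to choose which go on to cell assays.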